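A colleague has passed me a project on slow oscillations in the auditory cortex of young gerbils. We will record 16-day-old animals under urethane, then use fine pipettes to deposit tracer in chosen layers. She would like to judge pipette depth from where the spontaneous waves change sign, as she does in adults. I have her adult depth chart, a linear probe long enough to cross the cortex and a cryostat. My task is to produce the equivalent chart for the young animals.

It is tempting to resize her chart, but the sign change depends on which synaptic currents dominate, and that can change with age. Rat hindlimb S1 under urethane shows the danger. Adult delta flips near 400 µm and is most negative in layer V. At days 14–16 it flips gradually around 750–900 µm, in layers IV–V, and is most negative in layer VI. The layers already have roughly adult thickness, but the middle-layer sinks have yet to mature. Borrowing the adult landmark misses by 350–500 µm, and shrinking it misses by more.

That evidence is limited to a few rats and one area. I will suspect a deeper reversal in young gerbils, but the chart has to come from my own measurements.

First, I will record several 16-day-old animals with the probe spanning the whole cortex, under the anaesthesia planned for the injections. The reference goes in the neck, because a close one would distort the profile.

Second, I will express contact depths from the pia, filter at 0.5–3 Hz and take the mean squared voltage at each depth. I will accept a trough as the reversal only if simultaneous waves have opposite signs above and below it. The chart will show the median across animals and the spread. I should be ready for small signals, a broad minimum and perhaps no distinct deep peak.

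Third, where a profile is unclear, I will calculate current source density, proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², with z the depth and h the contact spacing. Mainly deep sinks would suggest the same immature arrangement as in rat pups.

Fourth, I will mark the tracks and identify layers in sections. I will measure section area before and after processing, then divide histological depths by √(area after ÷ area before).

Only then can she use the reversal to name a layer, and only for spontaneous waves at this age. If it wanders across layers between animals, I will recommend targeting by depth from the pia and verifying each deposit histologically.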